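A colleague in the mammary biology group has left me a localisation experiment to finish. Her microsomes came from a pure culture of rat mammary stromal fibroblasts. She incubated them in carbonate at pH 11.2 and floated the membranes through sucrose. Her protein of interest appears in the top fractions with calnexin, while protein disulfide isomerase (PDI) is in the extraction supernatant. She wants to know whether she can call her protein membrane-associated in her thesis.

The word "mammary" makes me pause. Organelles from the secretory epithelium of a lactating gland are crowded with casein, and carbonate fails to empty them fully. Leftover luminal protein can then rise with the membranes and pass for a bound protein. With that material, I would repeat the extraction using saponin in a micelle-dissociating buffer at pH 7.4.

Her cells, however, are fibroblasts. They do not make casein, so their microsomes contain no casein aggregates to disperse. The markers also behave as they should, with the soluble one released and the membrane one floating. I see no reason to change the extraction.

I will read the gradient in the ordinary way and tell her that the protein is membrane-associated and resists carbonate. For the figure, I will show the supernatant, gradient fractions and pellet, with both markers beneath her protein. I will stop short of calling it a transmembrane protein, since resistance to carbonate alone does not establish how a protein is attached.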